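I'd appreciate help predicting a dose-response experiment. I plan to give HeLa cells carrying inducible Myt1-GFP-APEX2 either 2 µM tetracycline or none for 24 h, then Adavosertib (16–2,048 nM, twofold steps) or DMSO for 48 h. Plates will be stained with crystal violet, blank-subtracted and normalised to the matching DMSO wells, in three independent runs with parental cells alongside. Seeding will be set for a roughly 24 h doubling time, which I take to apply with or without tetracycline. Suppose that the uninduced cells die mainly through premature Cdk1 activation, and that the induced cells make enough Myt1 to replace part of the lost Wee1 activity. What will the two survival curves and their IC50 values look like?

Adavosertib inhibits Wee1, lowering inhibitory phosphorylation of Cdk1 and driving cells into mitosis prematurely. Myt1 also inhibits Cdk1 and is largely spared by the drug, so induced cells should need more Wee1 inhibition to reach lethal Cdk1 activity. Because the replacement is partial, high doses should still overcome it.

Could extra Myt1 simply stop the cells dividing and so protect them? Very strong expression can hold cells in G2, but that would mean restraining Cdk1 well beyond the partial compensation you describe, and your working assumption is that both groups keep doubling daily. Normalising to matching DMSO wells handles modest differences in cell number. A real arrest would also be obvious in those wells, since losing two to three doublings would leave roughly a quarter to an eighth of the cells. On your assumptions, it does not change the prediction.

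Both curves should therefore be descending sigmoids against log dose, starting near 100% at 16 nM. Uninduced cells should resemble parental cells, or be slightly more resistant if the promoter leaks, with an IC50 of roughly a few hundred nanomolar and little staining at 1–2 µM. The groups should separate most at intermediate doses and draw together at the top, although induced cells may retain more stain. Expect the induced curve to lie to the right, with a higher IC50, roughly two- to threefold as an estimate, depending on how much Myt1 is made.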